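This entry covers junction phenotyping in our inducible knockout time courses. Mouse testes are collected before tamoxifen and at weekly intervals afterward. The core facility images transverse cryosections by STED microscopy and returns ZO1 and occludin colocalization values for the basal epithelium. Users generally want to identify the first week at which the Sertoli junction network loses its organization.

1. Use sections to report protein position only. Even at STED resolution, a fragmented mesh cut edge-on can show normal basal colocalization.
2. Reserve fresh tubules at every time point and stain them whole for ZO1, because continuity must be seen face-on.
3. Project confocal stacks of the near junctional layer alone, since far-wall signal can cover gaps.
4. Require connected outlines in parallel controls to check for preparation damage.
5. Examine several regions per mouse, since stages differ, and report the first detectable fragmentation. Milder defects could begin earlier.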